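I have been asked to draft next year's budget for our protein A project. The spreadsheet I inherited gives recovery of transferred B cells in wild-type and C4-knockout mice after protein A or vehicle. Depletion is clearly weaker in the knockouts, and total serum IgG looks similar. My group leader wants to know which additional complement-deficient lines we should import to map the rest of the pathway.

Those purchases assume that missing C4 explains the gap. But protein A first complexes with the mouse's own IgG, which lifelong deficiency may have altered. Similar totals don't reassure me, because subclasses support depletion very unequally.

I'll budget one experiment first. Both genotypes get 1 mg of polyclonal human IgG from one batch intraperitoneally, labelled cells 24 hours later, and protein A or vehicle four hours after that. At 72 hours I'll compare depletion against each genotype's supplemented vehicle controls. If the gap closes, these data don't justify new lines. If it survives, mapping becomes reasonable.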